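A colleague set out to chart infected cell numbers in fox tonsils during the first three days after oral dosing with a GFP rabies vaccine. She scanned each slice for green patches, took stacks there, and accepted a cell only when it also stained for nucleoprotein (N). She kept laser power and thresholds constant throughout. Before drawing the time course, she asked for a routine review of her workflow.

Demanding two markers looks cautious, but it imposes a test that gets harder to pass with time. On day 1, infected fox tonsil cells show both. From day 2, N builds up while GFP is undetectable in some heavily stained cells. Constant microscope settings cannot fix this, and her curve could suggest clearance that never happened.

GFP enters her workflow twice, in choosing fields and in accepting cells, and both steps need changing. She should retile the slices and pick foci by N. She should then accept any nucleated cell with cytoplasmic N above the level set by unvaccinated and secondary-only controls, confirming inclusions and flagging debris or phagosomal staining. Density is that count over all the volume surveyed, including blank stretches.

GFP remains useful as a label for ongoing or recent viral expression. If a fraction f of N-positive cells lacks it, her original rule keeps only 1 − f. The effect is known only qualitatively, so she should plot f by day beside both density curves.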